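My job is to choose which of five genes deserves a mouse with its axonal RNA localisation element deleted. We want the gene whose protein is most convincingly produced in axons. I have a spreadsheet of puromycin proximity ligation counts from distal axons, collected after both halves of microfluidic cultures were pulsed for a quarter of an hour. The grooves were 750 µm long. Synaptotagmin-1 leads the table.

I cannot commission a mouse from this ranking. Labelling cell bodies can yield axonal puncta over that distance and time, so our leader might simply be exported efficiently. I will retest each candidate with puromycin on axons only, on somata only, and on inhibitor-pretreated axons, always keeping the dosed compartment's volume lower and imaging both sides. A gene qualifies when axonal dosing exceeds inhibitor background while somata remain dark. I will favour those whose axonal density also exceeds that after somatic dosing. Crossover may differ between proteins, so no shared correction can rescue the spreadsheet.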